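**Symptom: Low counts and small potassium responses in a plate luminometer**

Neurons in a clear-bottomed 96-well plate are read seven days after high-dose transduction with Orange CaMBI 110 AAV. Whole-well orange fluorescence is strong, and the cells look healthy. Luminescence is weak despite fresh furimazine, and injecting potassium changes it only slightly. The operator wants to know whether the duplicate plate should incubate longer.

**Likely cause:** The sensor may have aggregated. Excess Orange CaMBI 110 forms fluorescent puncta, and cells containing them yield little bioluminescence and stop reporting stimulation. Whole-well fluorescence cannot reveal this, and further incubation is likely to worsen it.

**Check:** Examine the duplicate plate on a fluorescence microscope at high magnification. Extra time is worth trying only if cells are faint and diffuse. If they are bright and diffuse, check the injector and detection settings.

**Remedy:** If cells are punctate, prepare new plates and plan to read on day 4, since day 5 can already be too late. Include wells with less virus, and transduce backup plates on later dates. Count punctate cells daily from day 3. Read when fluorescence is diffuse and spare wells give measurable light that rises with about 30 mM potassium.

A luminometer cannot exclude individual cells, so set an appearance criterion for wells before reading and report the fraction rejected.

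**Caution:** The suggested day comes from limited observations in dishes. Confirm it for your plate format and dose.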